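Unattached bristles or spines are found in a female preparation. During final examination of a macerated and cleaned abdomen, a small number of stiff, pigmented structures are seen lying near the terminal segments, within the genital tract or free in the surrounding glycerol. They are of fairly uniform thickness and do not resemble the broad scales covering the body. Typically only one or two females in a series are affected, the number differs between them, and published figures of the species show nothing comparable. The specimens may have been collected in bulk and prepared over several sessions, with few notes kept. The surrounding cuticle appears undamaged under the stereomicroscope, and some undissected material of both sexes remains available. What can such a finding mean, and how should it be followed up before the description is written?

Spines inside the bursa or its duct are most likely deciduous cornuti, shed from the male vesica during mating. This is well known in Tortricidae and occurs in other moths, and it explains why presence and number vary. Bristles around the terminal segments may instead be detachable setae from the male's external genitalia. In Mimallonidae these can apparently lodge in pouches beside the papillae anales, though how often is unknown. Those free in the glycerol could have escaped during dissection, but could equally be contaminants from bulk collecting or shared dishes. The female's own setae are the remaining possibility.

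Photograph and count them in place before further cleaning. Then examine their bases and the nearby cuticle at 200 to 400x, since a stereomicroscope can miss empty sockets. Sockets among identical attached setae point to the female herself, while enclosure in an intact bursa all but excludes contamination.

Next, dissect a male, preferably unworn, and compare the spines and setae on his vesica and valvae. A mated male may retain only the sockets. Inspect another female dry, then prepare her separately with fresh fluids and clean tools, checking for spermatophore remains. Before brushing or flushing, photograph her terminalia still retracted, since extension alone can nearly empty a pouch. Then extend slowly, save anything expelled and photograph again. If nothing matches, compare other species from the same catch or session.

Keep the spines with their preparation and exclude them from the female diagnosis unless they prove to be hers. Report matching spines as probably transferred during mating, and otherwise give their number and position, with origin undetermined.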